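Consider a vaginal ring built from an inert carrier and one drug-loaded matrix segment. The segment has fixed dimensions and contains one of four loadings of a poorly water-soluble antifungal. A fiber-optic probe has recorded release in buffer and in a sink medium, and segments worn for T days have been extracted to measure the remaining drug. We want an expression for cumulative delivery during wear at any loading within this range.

Calibrate a separate slowing factor for each loading against the worn segments. The reason follows from a mass balance.

Let J be the sink release rate, C the vaginal fluid concentration and S the solubility. Approximate supply as J(1 − C/S) and removal as KC, where K is clearance from the fluid. So little fluid stores almost no drug, so the two balance, giving

rate = J/(1 + J/(KS)).

When J is small, the rate follows the sink test. As loading raises J, the rate approaches KS, although absorption never stops. The divisor grows with loading, so one shared correction fails. Overlapping buffer curves warn of this limit, but may reflect only the vessel.

In practice, represent the slowing empirically. Fit each sink curve with burst P0 and pools A and B summing to the loading, then write

M(t) = P0 + A(1 − exp(−αt/(1 + γ))) + B(1 − exp(−βt/(1 + γ))),

where α and β are the fitted sink rates. Solve M(T) = loading − mean residual for each γ, and interpolate between loadings. Saturation is an inference from limited evidence, so check by predicting a withheld loading.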